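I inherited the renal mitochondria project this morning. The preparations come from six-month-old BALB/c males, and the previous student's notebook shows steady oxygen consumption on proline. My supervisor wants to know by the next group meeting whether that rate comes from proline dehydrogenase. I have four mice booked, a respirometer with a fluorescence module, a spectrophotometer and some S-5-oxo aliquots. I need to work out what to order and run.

I should order tetrahydro-2-furoic acid (THFA) and make it my main inhibitor. The aliquots are tempting because S-5-oxo is the newer compound, but at 10 mM it curbs proline respiration in mouse liver while leaving kidney practically untouched. A flat kidney trace would settle nothing. THFA works in both organs, and I will take the livers too, so that S-5-oxo has a positive control.

Respiration comes first. I will give 5 mM proline with 2 mM ADP, then THFA at 2, 5 and 10 mM. Proline has to stay the same because it competes with the inhibitor. Our usual substrate mix stays out, since glutamate and malate would mask proline and succinate would amplify its apparent effect.

Next I need to see the enzyme inhibited directly. Each tube gets 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, plus vehicle or either inhibitor at matching doses. After 30 minutes at 25 °C, I add half a volume of 10% trichloroacetic acid and a tenth volume of 0.1 M 2-aminobenzaldehyde, made fresh in 40% ethanol. Another 30 minutes later I read at 440 nm, zeroing on a tube without proline. Dividing absorbance by 2.58 gives mM product in our 1 cm cuvettes.

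The fluorescence module provides the last check. I expect the potential built on proline to persist through rotenone and atpenin A5 and vanish with myxothiazol. If it does, and THFA suppresses the response, I will tell the group that proline dehydrogenase is responsible, even with no effect from S-5-oxo.

I should mention that the liver–kidney contrast rests on one lab's work and has no known cause. My paired organs will show whether it holds here, though they will say nothing about intact cells.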